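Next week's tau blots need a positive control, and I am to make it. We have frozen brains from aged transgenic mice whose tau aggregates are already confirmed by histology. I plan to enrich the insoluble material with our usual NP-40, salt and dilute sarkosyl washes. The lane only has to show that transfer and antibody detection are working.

These mild washes leave actin in rodent brain pellets. That would matter if I were using the pellet to decide whether a cytoskeleton-binding protein had aggregated. Here the aggregates are already established, and all I need is a dependable tau band. Mild preparations retain them, and accompanying actin does no harm, whereas stringent washing would cost me some of the tau.

I will keep our usual protocol, confirm the band in one aliquot and freeze the rest in single-use portions.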